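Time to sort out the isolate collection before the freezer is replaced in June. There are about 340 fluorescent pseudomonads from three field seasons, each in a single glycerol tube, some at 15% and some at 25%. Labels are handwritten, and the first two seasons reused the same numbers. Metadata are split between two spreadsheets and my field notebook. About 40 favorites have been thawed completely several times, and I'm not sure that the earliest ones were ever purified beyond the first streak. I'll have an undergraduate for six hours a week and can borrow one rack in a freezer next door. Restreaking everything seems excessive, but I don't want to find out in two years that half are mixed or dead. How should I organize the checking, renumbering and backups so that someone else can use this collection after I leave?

I'd renumber and back up everything, using one streak per isolate as both the check and the source of fresh stock. Reserve full purification for the favorites, the doubtful early isolates and anything that looks mixed. At 30 to 40 isolates a week, allow about three months.

1. Build one inventory first. Assign permanent IDs, such as PF0001, and record season, old number, source, glycerol concentration, purity and box position. Photograph the labels and notebook pages, and flag ambiguous identities rather than guessing. Do this part yourself.

2. Start with the favorites, then work from oldest to newest. Keep tubes on dry ice, scrape onto King B and incubate at 28 °C for two days. Handle one season at a time so duplicate numbers never meet.

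3. Inspect plates in daylight and under UV. Uniform ones can go straight to stocking. Give the priority and mixed isolates two rounds of single-colony purification, keeping distinct types under separate IDs. If nothing grows, try a larger scrape in broth.

4. Freeze a master and a backup from overnight cultures in 20% final glycerol, with printed cryogenic labels. Add a working tube for favorites, and scrape rather than thaw from now on. Both old glycerol concentrations are fine, and the originals are worth keeping.

5. Move backups next door as each batch is finished. You'll need four 100-place or five 81-place boxes, so check that the rack holds them. Test recovery from a few tubes per batch.

6. Confirm the favorites by rpoD sequencing, which separates pseudomonads better than 16S. Retest their key phenotypes too, because the purified colony may not be the organism behind your earlier results.

If time runs short, move the newest season unchecked and finish after June. Leave the inventory and a one-page guide on the lab drive, name a successor, and have a colleague find and revive an isolate using only those documents.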